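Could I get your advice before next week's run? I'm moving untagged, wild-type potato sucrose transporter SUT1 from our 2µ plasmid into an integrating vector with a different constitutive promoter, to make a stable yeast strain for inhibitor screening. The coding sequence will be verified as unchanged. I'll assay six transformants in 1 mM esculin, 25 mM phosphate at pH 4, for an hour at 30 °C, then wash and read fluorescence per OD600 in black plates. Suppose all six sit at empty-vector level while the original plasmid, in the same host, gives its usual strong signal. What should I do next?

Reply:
The strong signal from your original plasmid would clear much of the assay. Esculin fluoresces less in acid, and yeast glucosidase activity can break it down, but the same host in the same buffer faces both problems and still reads well. With an unchanged, untagged coding sequence, there is also little reason to suspect that the protein has lost its ability to recognise esculin.

A bad integration event could explain one or two blank transformants. Six point to something they share, so picking more colonies is unlikely to help. Growth medium could be such a factor, because stable integrants invite a switch to rich broth, which raises background fluorescence and changes expression. You describe no such switch, though, and with matched selective cultures it would not explain the gap.

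That leaves what you gave up with the old vector. Besides carrying SUT1, the 2µ plasmid supplied tens of copies per cell, along with its own promoter, leader and terminator. A plant transporter may reach the yeast plasma membrane inefficiently, so dropping to one copy under a weaker promoter could bury uptake in the background. Alternatively, the new cassette may barely work at any dosage, for instance if the cloning junction introduced an upstream start codon. Verifying the coding sequence would miss that, and measuring transcript would not reveal it either. These possibilities need different repairs.

I would therefore move the entire new cassette, from promoter through terminator, into your 2µ backbone and assay it beside the original plasmid and empty vector. If uptake returns, the cassette works and the integrants most likely make too little transporter, so rebuild with a strong promoter and multiple integrated copies. If it stays blank, integrate the original cassette instead. I think insufficient expression is considerably more likely than an inactive transporter, although I am less sure that copy number alone accounts for it. Read through the promoter junction before subcloning, since a fault there would save you the experiment.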